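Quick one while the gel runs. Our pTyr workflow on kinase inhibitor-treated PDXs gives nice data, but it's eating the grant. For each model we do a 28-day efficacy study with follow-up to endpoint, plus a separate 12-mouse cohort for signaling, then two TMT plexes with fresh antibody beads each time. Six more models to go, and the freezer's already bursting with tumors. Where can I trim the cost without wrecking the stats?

Start by running one plex per model. All twelve signaling tumors fit in a TMTpro 16- or 18-plex, roughly halving beads and instrument time without losing a replicate. You'll also have fewer missing values. Randomize channels, compare treated with vehicle within each model, then compare those effects across models. If your second plex is a technical repeat, drop it and confirm key hits by western.

Try the freezer before dosing more signaling cohorts. After weeks of dasatinib, target and substrate phosphorylation can stay low for one to three weeks, so endpoint tumors may still show what the drug hit. Other inhibitors may differ, so run one plex from a finished model, with four or five rapidly frozen endpoint tumors per arm, noting size and days off drug. If the decreases match your signaling cohort's, you could drop that cohort in models harvested at similar intervals. Keep timed, on-drug collections with matched controls where you need acute inhibition. Treated endpoint tumors aren't safe as untreated baselines, and suppression doesn't prove that growth depends on the target.

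Next, use less label. A 1:1 or 2:1 ratio of TMT to peptide by weight works well if the peptides are concentrated and buffered at pH 8.5. Test an aliquot for at least 98% labeling first. Try half the beads too, using banked vehicle tumors for both tests, and get a quote for a single lot. I wouldn't reuse beads, since carryover and lost capacity could cost you a plex.

Where you still need both cohorts, implant them together and randomize from one pool so they share spares. Subsample your finished datasets to see whether four or five per arm recovers your main findings. That may do for large target effects, but keep six for subtler changes. You can also save cage charges by ending follow-up at a prespecified day, provided regrowth isn't a key outcome. If regrowth interests you, three treated and three vehicle endpoint tumors would fill an 18-plex as an exploratory comparison.

If that still isn't enough, run efficacy and westerns on all six models, bank the signaling tumors, and reserve mass spec for the clearest responders and nonresponders. That narrows your claims across models but keeps each comparison properly replicated.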